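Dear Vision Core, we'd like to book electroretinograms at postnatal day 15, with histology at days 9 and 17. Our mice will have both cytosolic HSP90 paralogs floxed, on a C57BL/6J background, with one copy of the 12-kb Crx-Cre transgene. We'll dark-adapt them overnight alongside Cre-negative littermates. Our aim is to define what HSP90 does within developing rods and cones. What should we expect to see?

Dear colleagues,

You are using a history of promoter activity as proof of cell identity. Different cells can share that history, so findings about the whole marked group get pinned on just one member. In immunology, a lineage reporter used to count rare innate lymphoid cells also marks T cells, which can end up supplying most of the count.

Your transgene likewise takes in the retinal pigment epithelium (RPE) and parts of the brain, and both need HSP90. Expect whorls in the outer nuclear layer at day 9, severely reduced electrical responses, stunting and misaligned teeth by three weeks, and early death. You could easily conclude that photoreceptors need HSP90 for lamination.

With the 219-kb BAC-Crx-Cre, however, lamination and growth are normal, although outer segments never form. Its sparing of the RPE probably explains the absence of whorls, though Cre timing or efficiency may matter. Our recordings wouldn't alert you, since responses collapse with either driver.

Before booking, please obtain the BAC line and have the supplier confirm the construct. Send us eyes from a tdTomato reporter cross so that we can check photoreceptors, RPE and bipolar cells. Then keep your schedule, adding electron microscopy of nascent outer segments at day 9.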